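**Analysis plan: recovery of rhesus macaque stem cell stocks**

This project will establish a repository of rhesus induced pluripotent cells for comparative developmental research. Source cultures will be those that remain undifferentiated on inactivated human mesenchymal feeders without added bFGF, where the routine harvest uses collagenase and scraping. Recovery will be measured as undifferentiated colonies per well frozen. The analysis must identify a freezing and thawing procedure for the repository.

**Rationale.** Clumps will not be accepted by default. In the human lines H1, H9 and DF19, grown on adipose mesenchymal feeders without bFGF, scraped clumps yield fewer post-thaw colonies than Accutase single cells, whose recovery is depressed by added bFGF. Whether macaque cells behave likewise is untested here, so a comparison will precede banking.

**Design.** Matched wells will be frozen as Accutase single cells or routine clumps, at one well per vial. Equal fractions will be thawed into triplicate feeder wells with either no bFGF or 4 ng/ml. Markers and karyotype will be examined before freezing and after recovery.

**Outcomes.** By day 12, ahead of colony merging, we will count undifferentiated, alkaline phosphatase-positive colonies, estimate their combined area and record differentiation. These measures rank the procedures without explaining any difference.

**Decision.** If both preparations recover poorly, we will troubleshoot before banking. Recovery medium will omit bFGF only if omission raises yield without increasing differentiation. We will adopt single cells if they give more colonies with at least equal area, and otherwise retain clumps.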